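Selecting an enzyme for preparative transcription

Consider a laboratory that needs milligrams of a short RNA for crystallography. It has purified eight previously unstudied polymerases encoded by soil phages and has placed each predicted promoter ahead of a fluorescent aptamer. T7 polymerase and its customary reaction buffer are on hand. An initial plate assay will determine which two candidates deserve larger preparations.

Kinship with T7 does not guarantee the same pH optimum. Output can rise abruptly between pH 7.0 and 6.5, reaching roughly two to six times that in customary buffer. A survey ending at neutrality can therefore eliminate the best producer.

From the outset, assay every enzyme at both pH 6.5 and 7.5, using 40 mM MES and HEPES respectively. Measure aliquots in a common neutral dye solution, and calculate relative yield as the candidate's maximum net fluorescence divided by T7's maximum. The prevalence of acidic optima remains unknown, so each candidate needs its own comparison.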